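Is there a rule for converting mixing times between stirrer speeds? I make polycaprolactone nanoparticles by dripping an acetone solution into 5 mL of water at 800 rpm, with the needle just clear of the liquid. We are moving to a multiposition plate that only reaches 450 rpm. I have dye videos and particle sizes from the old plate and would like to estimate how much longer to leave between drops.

Most people scale time inversely with rpm, but that can understate the slowdown and overlooks your needle position. In a vessel this small, halving the speed can make mixing three to five times slower. Letting drops fall a few centimetres can make it five to eight times faster, so you may recover the whole loss. These are rough guides from one geometry, and the fall may give nothing if stirring is too weak.

Measure both together. Fix the tip at 0, 2 and 3.5 cm from the surface, and try each at 200, 325 and 450 rpm. Stand the flask in a backlit, flat-sided bath. Add a drop of equivalent base to acidified methyl red and thymol blue, filming at 240 frames per second, at least four times per setting. Track the standard deviation of normalised green intensity in a fixed region, and time its 95% approach to the average of the last ten frames.

Measure your old setup likewise, and look for a match within replicate scatter. Then verify size, polydispersity and yield with continuous dripping.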